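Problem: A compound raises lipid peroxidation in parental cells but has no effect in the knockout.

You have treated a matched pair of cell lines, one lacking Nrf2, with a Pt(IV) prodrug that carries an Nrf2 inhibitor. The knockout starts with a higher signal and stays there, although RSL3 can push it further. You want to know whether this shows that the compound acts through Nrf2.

Possible causes: The response may require Nrf2, or the knockout may receive less active drug. Pt(IV) releases both payloads only on reduction. Nrf2 loss can lower the cystine transporter SLC7A11, and restricted cystine import can slow that reduction. A raised baseline fits both causes, and RSL3 excludes only an assay ceiling.

What to do:

1. Give both lines vehicle, prodrug, free cisplatin, free ligand, and cisplatin plus ligand at matched doses. Do not substitute ligand-free Pt(IV) for cisplatin, since it also needs reduction.
2. **Measure uptake and release in each line. This is the deciding test.** Total cellular platinum gives uptake only. For release, measure intact prodrug and released ligand by LC-MS, or divide DNA-bound platinum by total cellular platinum. Sample several times, because activation may merely be delayed.
3. Record peroxidation baselines, fold changes and absolute glutathione, calculating depletion as 1 − treated/vehicle. Glutathione neither establishes nor excludes impaired activation, because protein cysteines can do the reducing.
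4. Test Nrf2-overexpressing cells, which probe the target without starving activation. A smaller but persistent response suggests partial dependence.
5. Check your own compound, since labs disagree on whether Pt(IV) drugs need glutathione and this problem may not arise everywhere. Deplete parental cells with buthionine sulfoximine, then remeasure uptake and release.

| Finding | Interpretation |
|---|---|
| Cisplatin works in the knockout, but the prodrug fails. | Suspect uptake or activation, whatever the glutathione level. |
| Uptake is comparable, but release is lower. | Activation is impaired. |
| Both are comparable, and the assay has headroom. | Target dependence is supported. |
| Ligand alone lowers Nrf2 targets without raising peroxidation. | It may be a sensitizer to platinum. |

Until these controls are complete, report only that the response is absent in the knockout.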